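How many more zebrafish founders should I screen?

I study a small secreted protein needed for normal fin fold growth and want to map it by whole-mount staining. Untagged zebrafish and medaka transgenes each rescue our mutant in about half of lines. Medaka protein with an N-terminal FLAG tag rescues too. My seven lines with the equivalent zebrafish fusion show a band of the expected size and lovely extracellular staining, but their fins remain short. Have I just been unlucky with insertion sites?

Probably not. If your fusion were fully active, the chance of seven independent misses would be (1 − 0.5)^7, under 1%. With intact protein getting outside the cells, the sensible next move is a different construct.

The medaka result never guaranteed yours. Two proteins can substitute for each other yet differ enough around their ends that FLAG leaves one working and destroys the other's activity. Export can carry on regardless, which would explain your lovely staining.

Move the tag and try a less charged epitope in parallel. Screen five lines of each, enough for better than 95% odds of a rescuer at your usual frequency. Measure fin width against wild-type fish, mutants and untagged rescues before raising more.

Above all, keep those tagged medaka transgenics, because every zebrafish fusion might fail. You can map the medaka protein provided you call it a surrogate. Back it up by detecting endogenous, untagged zebrafish protein with its own antibody, for example on blots of extracellular and cellular fractions with compartment markers and a check for ruptured cells.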